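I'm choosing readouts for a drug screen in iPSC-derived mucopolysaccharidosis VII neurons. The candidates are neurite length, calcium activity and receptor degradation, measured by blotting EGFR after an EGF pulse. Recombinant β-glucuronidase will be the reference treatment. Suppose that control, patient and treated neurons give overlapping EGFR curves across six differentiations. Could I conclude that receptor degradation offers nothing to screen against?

That would let a single protein speak for all the others. Disappearance from a cell requires uptake, sorting, delivery and digestion, and proteins differ in how they get through those stages. A normal result vouches only for the itinerary that you sampled, however often you repeat it.

Here you would be sampling EGFR's, and might discard a treatable phenotype. On limited evidence, patient neurons that clear EGFR normally can fail to clear the coxsackievirus and adenovirus receptor (CAR), and enzyme restores that clearance. CAR's raft-dependent uptake is probably the reason, but this is unproven.

Overlapping curves would therefore mean only that EGFR degradation is preserved. Before dropping the readout, test CAR in all three groups. Bind its ligand, recombinant canine adenovirus type 2 fiber knob, at 200 ng/mL for 15 minutes at 4°C, chase without ligand at 37°C, and blot at 0, 0.5 and 2 hours, extending the chase if controls lose little. Stay with neurons even though progenitors are easier to screen, because progenitors can degrade both receptors normally. If CAR alone persists and enzyme restores its loss, you have a cargo-selective defect to screen against.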